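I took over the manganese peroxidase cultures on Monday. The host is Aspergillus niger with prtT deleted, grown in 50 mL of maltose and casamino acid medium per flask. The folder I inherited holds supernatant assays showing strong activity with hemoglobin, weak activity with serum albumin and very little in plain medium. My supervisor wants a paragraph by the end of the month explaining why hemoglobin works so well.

Albumin is the only heme-free protein here, and it is a poor stand-in. Its weakness could make me blame heme supply, although soy or milk can reproduce hemoglobin's boost even in a ΔprtT host. I will run soy protein at 5 g/L and skim milk at 7.5 g/L beside matching hemoglobin doses, fresh hemin and plain medium, assaying on days one through four. If either protein gains as much as hemoglobin, I cannot credit added heme. Hemin may prove inert, but findings differ between groups, so my own flasks must decide.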